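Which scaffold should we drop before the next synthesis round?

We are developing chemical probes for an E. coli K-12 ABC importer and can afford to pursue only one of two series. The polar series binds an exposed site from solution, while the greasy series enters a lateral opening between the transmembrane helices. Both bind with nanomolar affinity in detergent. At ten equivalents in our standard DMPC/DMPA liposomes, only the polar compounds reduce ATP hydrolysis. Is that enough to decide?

Keep both for now, because your assay could give this result even if the greasy compounds are excellent. They must pass through the lipid, and short, saturated mixtures can support turnover while masking that kind of inhibition. The required dose can rise around thirtyfold, from about ten equivalents to a few hundred. You cannot assume the same penalty for your polar series, so the ranking may be biased.

Reconstitute the importer in DMPC/DMPA and in POPE/POPG (4:1), matching the lipid-to-protein ratio. Take representatives of each series from 1 to at least 300 equivalents, preincubate for one hour at room temperature, and divide each rate by the solvent control in the same lipid.

Base your synthesis decision on low-dose inhibition in POPE/POPG, provided basal activity survives the switch. Distrust hits seen only at the top dose. Maximum membrane loading is moles of drug divided by moles of drug plus lipid, so 300 equivalents with 150 lipids per protein gives 67%, enough to risk aggregation.

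Poor penetration is only a suspected cause, and the shift is not established across scaffolds. Measure it for yours.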